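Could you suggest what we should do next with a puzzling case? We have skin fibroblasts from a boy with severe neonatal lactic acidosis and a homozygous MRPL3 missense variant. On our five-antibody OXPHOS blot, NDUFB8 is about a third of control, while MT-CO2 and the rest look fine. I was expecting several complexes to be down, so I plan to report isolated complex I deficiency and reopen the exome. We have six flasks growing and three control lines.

Keep MRPL3 as your candidate and list complex IV as undetermined for now. A faulty mitoribosome can leave MT-CO2 at control levels while complex IV is deficient, however ill the child is. This rests on few patients, so test it directly in yours.

1. Spend your first flasks on respiratory chain enzyme assays. Complex IV activity below your reference range means deficiency, whatever MT-CO2 shows.

2. Probe independent lysates for nuclear-encoded COX4, using a second membrane to avoid overlap with NDUFB8 and total protein for normalization. COX4 consistently below your control range means reduced abundance.

3. If cells remain, send them for proteomics and plot log2(patient/control mean) by complex, looking for whole groups that shift.

4. Introduce wild-type MRPL3 or empty vector into his cells and the controls, and compare patient/control ratios within each vector. Follow NDUFB8, COX4 and maximal respiration. Deficits caused by MRPL3 should improve only with the cDNA, and MT-CO2 may never move.

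Describe complex IV as spared in his fibroblasts only if its activity and several subunits all prove normal.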